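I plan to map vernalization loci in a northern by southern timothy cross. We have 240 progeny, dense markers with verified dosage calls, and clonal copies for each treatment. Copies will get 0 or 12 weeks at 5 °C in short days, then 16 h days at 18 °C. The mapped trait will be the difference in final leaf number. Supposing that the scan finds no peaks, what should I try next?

Most people would blame genotyping in a hexaploid, but dense, verified markers make that an unlikely explanation.

I would turn to the phenotype, which is one step removed from the behaviour that you care about. When such a measure captures little of the real variation, the differences among individuals are mostly noise, and a larger sample buys very little.

You care about flowering, and are relying on a leaf count that tracks it well in cereals. In timothy, chilling can bring heading forward by about a month with little change in that count. The reason is unsettled, though stalled growth or diversion into side tillers may contribute. Progeny with very different cold needs could all score near zero, and you might wrongly decide that the cross carries no major locus.

A flat leaf response in timothy is no evidence that vernalization is absent, so change the trait before adding progeny. Ideally, collect the following in the first run. Record heading dates for about 100 days, and keep non-heading plants in the data as their own outcome. Classify tillers as vegetative, elongating or generative, and calculate generative percentages for main and side tillers separately. Then map the effect of chilling on whether plants head, when they head, and those percentages. Stay at 16 h and report it with the loci, because 20 h days can replace cold in northern types and could hide the contrast that you want to map.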